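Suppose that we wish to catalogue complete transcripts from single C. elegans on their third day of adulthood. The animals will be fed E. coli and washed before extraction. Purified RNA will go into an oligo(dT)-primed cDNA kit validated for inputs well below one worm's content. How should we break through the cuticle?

Scarcity of RNA is the obvious worry, but the kit's input range covers that. More important is the time between breaching a specimen and stopping its chemistry. Enzymes do not cease work because a sample has been collected, and the longer they have, the less of the starting form remains. Water extracts of dried blood, for example, can gain the metabolite NAD+ even while frozen, probably because enzymes survive in them.

For a worm, the customary warm incubation in detergent and proteinase K creates such an interval. Nucleases probably act before they are inactivated. Since cDNA synthesis starts at the tail, each break removes the upstream sequence, and the catalogue would be short of complete long messages.

Expect that digestion to lower the RNA Quality Number to about 5 out of 10 without lowering yield, even with shearing and a column afterwards. Bead milling alone gives about as much RNA, essentially intact, although this is established only for pools.

Place each worm in 350 µL of guanidine-based RLT containing 1% beta-mercaptoethanol, with a 5 mm steel bead. Mill straight away for 2 minutes at 20–30 Hz, reverse the rack and repeat. Spin for 3 minutes, mix the supernatant with an equal volume of 70% ethanol and purify on silica. Settle these starting conditions beforehand on triplicate pools of about 30.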